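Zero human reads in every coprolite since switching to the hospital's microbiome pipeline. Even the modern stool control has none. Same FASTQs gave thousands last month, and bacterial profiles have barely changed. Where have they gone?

Almost certainly the pipeline is removing them. Hospital microbiome workflows routinely discard human reads before profiling, partly for patient privacy. Fresh stool should contain some, so a zero in your control with unchanged bacteria points to filtering. Your original FASTQs will still have them.

Check the read counts after each step, looking for a drop at KneadData, Hostile, or a Bowtie2 or BWA alignment against the human genome.

- If there is a host removal step, ask for its discarded reads or for an option to save them. Some pipelines delete them outright.
- If the counts are already lower at input, the files were probably scrubbed on upload, so use your own copies.
- If nothing drops, check whether the classifier's database lacks human or the report only shows microbes.

To confirm, map the control's raw FASTQ to the human reference yourself, which should bring the reads back.

I'd keep the hospital pipeline for bacteria and run the human analysis separately from the raw files, using last month's workflow or nf-core/eager. Usual ancient DNA settings are bwa aln with -l 1024 -n 0.01 -o 2, a minimum length of 30 bases and mapping quality of at least 25, followed by deduplication and a damage check. If you're identifying the depositor, map against dog as well, since a human filter can also remove conserved reads from other mammals.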